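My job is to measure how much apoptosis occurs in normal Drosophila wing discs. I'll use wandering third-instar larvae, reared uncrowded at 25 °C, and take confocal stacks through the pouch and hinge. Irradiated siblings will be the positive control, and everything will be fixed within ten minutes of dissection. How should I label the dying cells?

Death caused by handling is the obvious worry, but ten minutes leaves it little time to develop. I'm less comfortable about testing a detector on a provoked response and then using it on a spontaneous one. It can pass easily while missing most of the quieter signal. If my irradiated discs glow and the others don't, I could report far too little death and feel sure of it.

That can happen in eye discs, where anti-cleaved Caspase-3 detects induced death well yet can leave normal tissue nearly blank. Anti-cleaved Dcp-1 can reveal cells that it misses, though some labs see almost nothing with Dcp-1, for unknown reasons. For wings this is only a suspicion, so I'll check.

I'll stain unirradiated siblings with each antibody, in separate tubes because both are rabbit, starting Dcp-1 at 1:200. With settings and threshold fixed for each series, I'll measure the labeled fraction of pouch and hinge separately. If both stains are nearly empty, I'll write that little apoptosis was detected with either marker under these conditions.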